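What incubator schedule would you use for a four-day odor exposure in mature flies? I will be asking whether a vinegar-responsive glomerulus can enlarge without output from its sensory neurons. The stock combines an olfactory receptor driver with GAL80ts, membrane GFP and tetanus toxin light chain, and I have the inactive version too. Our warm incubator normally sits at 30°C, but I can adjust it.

Start with rearing at 17°C, eight more days at 17°C after eclosion, and then 27.5°C throughout the odor or air exposure. Put both toxin versions through the same routine.

The reason to avoid defaulting to 30°C is that the active toxin can harm olfactory receptor axons even when switched on in adults. A glomerulus that fails to enlarge might simply be injured. Waiting and cooling appear to reduce the harm, but that impression is anecdotal and comes only from Or82a-GAL4, so verify the schedule with your driver.

Use projection neuron imaging to establish that output really is gone. If it persists, raise the temperature only as far as the block requires. Then, with the labels hidden, assess axon condition and absolute glomerular volume. Fold changes within a genotype would miss a smaller starting size.

Injury in both stocks suggests heat, overexpression or background. For injury in the active stock alone, try a longer wait or less warmth, and verify silencing again. When you have healthy axons and no output, stop adjusting and run the experiment.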